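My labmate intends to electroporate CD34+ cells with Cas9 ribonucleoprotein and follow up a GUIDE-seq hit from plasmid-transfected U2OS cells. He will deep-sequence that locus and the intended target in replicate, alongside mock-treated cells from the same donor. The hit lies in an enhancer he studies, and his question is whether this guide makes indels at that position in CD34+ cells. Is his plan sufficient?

Yes. Following up only cell-line hits goes wrong when the aim is to declare a guide specific, because those hits can be negative in CD34+ cells while sites found only by prediction are edited. His question concerns one known position, which he will measure directly in the relevant cells. Editing elsewhere could not change that answer, so predicted sites would add nothing. He should proceed as planned, calling the enhancer edited if its indels reproducibly exceed the mock level, and otherwise reporting none detectable there, with his nuclease and detection limit.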